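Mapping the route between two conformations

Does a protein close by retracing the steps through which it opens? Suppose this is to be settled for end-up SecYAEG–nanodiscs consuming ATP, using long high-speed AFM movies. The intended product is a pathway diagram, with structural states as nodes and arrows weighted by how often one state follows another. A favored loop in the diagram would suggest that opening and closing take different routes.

The lines of an AFM frame are acquired in sequence, so the image of a moving molecule is a composite of poses. Matching a rigid structure to that composite picks wrong states. For simulated SecYAEG–nanodiscs, at one tip shape and a jitter level that may overstate real motion, exact-state accuracy falls to less than half its jitter-free value. Most assignments land near the truth, but distant ones become much more frequent. A pathway diagram inherits these errors, since one wrong label within a steady dwell creates two false transitions.

The labels should therefore come from a network trained to classify and denoise such composites. This largely prevents misassignment on images sharing its simulator and structures. Agreement with independent structural evidence on real frames rests on a few images from a single condition. Allow more than a month for molecular dynamics and days for GPU training, and begin with these settings.

1. Define the nodes by clustering snapshots from an all-atom simulation of the transition.
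2. Produce clean 36×36 height maps at 0.8 nm/pixel. Sample tip radii of 1–3 nm, half-angles of 5–30°, tilts within ±20°, all in-plane angles and shifts of ±3 pixels.
3. Build a corrupted partner for each map by perturbing every line from the initial pose. Use Gaussian standard deviations of 0.9 nm for position (cap 1.2 nm), 2.5° for tilt (cap 5°) and 5° for rotation (cap 10°), plus 0–0.3 nm white noise. Enlarge the caps as needed to encompass the movies' distortion, because the network loses accuracy sharply well beyond them.
4. Min–max scale 6.4 million pairs and train a vision-transformer autoencoder for 20 epochs, minimizing classification cross-entropy plus 100 times the mean squared error.
5. Pass the experimental frames through it after stage-height subtraction, centering and cropping.
6. Orient each assigned cluster center against its denoised frame in 5° steps, a practical procedure whose accuracy is unmeasured.

Finally, count the consecutive frame pairs N(i→j) from the network's labels. Draw the arrows from those counts, and use N(i→j) − N(j→i) to look for a favored direction around each loop.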